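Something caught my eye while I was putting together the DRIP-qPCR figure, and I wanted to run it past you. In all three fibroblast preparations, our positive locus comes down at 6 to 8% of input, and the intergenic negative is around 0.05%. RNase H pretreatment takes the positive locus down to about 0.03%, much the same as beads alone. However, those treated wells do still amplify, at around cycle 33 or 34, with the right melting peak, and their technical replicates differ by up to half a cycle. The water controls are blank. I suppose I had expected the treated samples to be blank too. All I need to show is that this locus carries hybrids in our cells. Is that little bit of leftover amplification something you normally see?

Yes, that's entirely normal, and your result is a very clean one. A little DNA always sticks to beads and tubes, and qPCR is sensitive enough to detect it. Because it is real genomic DNA, it gives the right melting peak, whereas the water controls have no template at all. The meaningful baseline for your treated samples is beads alone, and you've reached it.

The scatter is expected too. At cycle 33 or 34, you typically have only tens of copies or fewer per well, so chance differences in sampling can account for half a cycle. That is about a 1.4-fold difference, set against a drop of at least 200-fold with RNase H. Your positive locus is also 120 to 160 times above the intergenic region, and the result holds in three preparations. That supports your conclusion without any further digestion or repeats.

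For the figure, I'd plot percent input for both loci with and without RNase H, show each preparation as its own point after averaging its technical replicates, and display the beads-only values alongside without subtracting them. A log axis will keep the low values visible. In the text, you could say, "The DRIP signal was reduced to beads-only background by RNase H pretreatment in all three fibroblast preparations, indicating that this locus carries RNA:DNA hybrids."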